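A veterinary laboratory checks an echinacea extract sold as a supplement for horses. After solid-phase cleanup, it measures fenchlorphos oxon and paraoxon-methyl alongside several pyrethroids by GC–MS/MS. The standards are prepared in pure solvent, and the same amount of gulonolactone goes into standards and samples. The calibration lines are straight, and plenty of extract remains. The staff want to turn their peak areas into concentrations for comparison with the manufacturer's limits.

Most analysts would divide each area by the solvent slope, trusting gulonolactone to equalise responses and any remaining oxon bias to be upward. Following the analyte shows what this assumes.

A level x in solvent gives A = sx, where s is the slope. Added to cleaned extract, it gives B = msx, where m is the relative response in matrix. Added before extraction, it gives C = fmsx, where f is the fraction recovered. After subtracting unspiked signals, m = B/A and f = C/B, so the usual calculation returns the truth multiplied by R = fm = C/A.

For these two oxons, m can be near 0.5, so even perfect extraction can yield half the true value. Protectant plus matrix may produce this suppression while improving some pyrethroids.

Support for that is slim, and echinacea may differ. Therefore measure A, B and C in triplicate around the limit, with and without protectant. Choose conditions for each analyte giving R of 70–120% and RSD up to 20%, calibrating in matrix if needed, and confirm with a separate spike at the limit. Until then, withhold lots in which either oxon reads above roughly half its limit.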